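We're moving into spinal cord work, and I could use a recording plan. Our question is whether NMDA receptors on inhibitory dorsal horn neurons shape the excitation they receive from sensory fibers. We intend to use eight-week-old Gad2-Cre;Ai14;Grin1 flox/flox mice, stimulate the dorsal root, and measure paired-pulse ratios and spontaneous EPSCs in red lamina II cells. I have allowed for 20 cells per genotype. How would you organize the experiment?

Find out how many red cells lack NMDA current before fixing that number. A reporter can label cells that keep it. Among labeled CA1 neurogliaform cells in juvenile Htr3A-Cre Grin1 mutants, around half have NMDA/AMPA ratios above 1 and only a quarter lose the current altogether. Yet the same floxed allele is inactivated efficiently with Nkx2.1-Cre. Neither outcome predicts your driver in adult spinal cord, and pooling a mixture could hide a real change.

1. Start with about 15 red mutant cells from several mice. Record red cells from age-matched Gad2-Cre;Ai14 animals with normal Grin1 as lineage-matched controls.
2. Block GABA-A and glycine receptors. Measure the evoked AMPA peak at −70 mV, add 5 μM DNQX, and measure the NMDA peak at +50 mV. Keep the root stimulus identical, and divide NMDA by AMPA.
3. Take the lower limit of your control ratios as the cutoff, since the hippocampal value of 1 may not suit these synapses. The calibration is usable if that limit is clear enough to count mutant cells against.
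4. Inspect absolute NMDA amplitudes at comparable stimulation. A bigger AMPA response also lowers the ratio, so cells below the cutoff should have small or absent NMDA currents.
5. If loss is patchy, finish every experimental recording with this measurement, after collecting your paired pulses and spontaneous events. Analyze cells on each side of the cutoff separately.
6. Treat the escapers as within-slice controls, but allow for partial loss by also recording comparable reporter-negative cells, where you can identify them, and keeping the wild types. Agreement among those three, with only the low group differing, supports a cell-autonomous effect. Disagreement raises partial loss, network effects or lineage differences.

If nearly all red mutant cells lack NMDA current, pool your 20. If many overlap controls, classify each one and divide 20 by the fraction below the cutoff to set your new target.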